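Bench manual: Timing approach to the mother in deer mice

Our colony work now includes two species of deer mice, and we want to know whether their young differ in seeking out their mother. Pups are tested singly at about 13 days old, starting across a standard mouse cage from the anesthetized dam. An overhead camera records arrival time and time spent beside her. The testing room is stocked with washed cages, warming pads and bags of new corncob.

1. Save soiled bedding from each litter's cage. Laboratory mouse pups often freeze on wholly clean bedding despite their mother's presence, and similar freezing here could pass for a species difference in attachment.
2. Blend 30 cc with 100 cc of new corncob and spread it evenly, so that the whole floor smells familiar.
3. Pilot both species with and without the blend, scoring immobility and arrivals, because the need for it is unconfirmed in deer mice.
4. If it helps either species, use it for both, renewing it between pups to keep conditions equal.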